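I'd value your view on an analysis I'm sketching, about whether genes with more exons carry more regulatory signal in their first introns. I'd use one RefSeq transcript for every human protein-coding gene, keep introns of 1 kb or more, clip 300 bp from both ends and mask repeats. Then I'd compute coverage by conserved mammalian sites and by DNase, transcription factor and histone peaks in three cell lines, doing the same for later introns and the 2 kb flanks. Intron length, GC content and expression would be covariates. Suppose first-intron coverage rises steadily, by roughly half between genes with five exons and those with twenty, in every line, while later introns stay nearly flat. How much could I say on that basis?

Your later introns are a useful control, because a general tendency for exon-rich genes to occupy conserved or active regions should lift them too. The explanations worth considering are those specific to first introns.

One is overlap with other genes, whose exons or promoters could contribute signal that you credit to the intron. To create your trend, that overlap would have to become steadily commoner with the host's exon count, spare later introns and supply about a third of the covered bases in twenty-exon genes. Overlaps affect a minority of introns, usually over part of their length, and have no obvious reason to scale that way. I would rerun without them, but expect the trend to survive.

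Another is promoter proximity, since promoter-associated peaks extend well beyond your 300 bp trim. That helps explain why first introns exceed later ones, but it creates a slope only if promoter position or type changes enough with exon count. Your length, GC and expression covariates absorb much of this, and the upstream flank offers a check. Comparing bins at matched distances from the start site would show how far into the intron the effect extends.

If the rise holds in your adjusted model, you can say that genes with more exons have a higher density of conserved sequence and regulatory marks in their first introns, by roughly half over this range, with little change in later introns. That applies to the nonrepetitive interiors of introns of at least 1 kb. It supports greater regulatory content, though it does not show that exon number causes it or that the marked sites affect expression.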